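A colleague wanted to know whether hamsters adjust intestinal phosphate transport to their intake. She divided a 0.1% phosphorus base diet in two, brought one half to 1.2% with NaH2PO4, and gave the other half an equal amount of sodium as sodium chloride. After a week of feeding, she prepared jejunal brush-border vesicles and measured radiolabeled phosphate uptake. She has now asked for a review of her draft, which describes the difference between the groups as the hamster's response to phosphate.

Adding a dihydrogen salt and balancing its sodium is common practice, but it leaves acidity uncontrolled. Her supplement adds 355 mmol of phosphate per kilogram. About 80% of that gives up a proton at blood pH, delivering roughly 280 mmol of acid that sodium chloride does not supply.

This could affect even the direction of her result. In rats, increased intestinal uptake on acidic high-phosphate food has not been reproduced with pH-matched food. Acidity remains an unproven explanation, since the evidence is thin and laboratories disagree, so she should test it in her hamsters.

1. Rebuild the diet from dibasic and monobasic salts. The dibasic molar fraction is 1/(1 + 10^(pKa − pH)), with pKa near 7. For 1.2% phosphorus at pH 7.2, begin with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram.
2. Slurry each finished diet, including the base, in water in the same way, and adjust the diets until the pH readings agree.
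3. Balance sodium and potassium or add controls, because the blend brings nearly 2% potassium. Check urine pH and blood bicarbonate, as equal food pH can conceal unequal acid loads.
4. Give all groups the same feeding hours and the same delay before sampling.
5. Weigh the food and calculate phosphorus intake on the day diets change, when appetites may diverge.
6. Verify that high phosphate lowers renal uptake and raises urinary phosphate. Keep measuring transport itself, which protein abundance may not follow.

If her high-phosphate group showed greater uptake, she should run the low, original and blended diets together with cations controlled. A rise on the original alone implicates the formulation, while a rise on both high diets supports phosphate. For now, the draft should report an effect of an NaH2PO4-supplemented diet on vesicle uptake, with no claim about paracellular absorption.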